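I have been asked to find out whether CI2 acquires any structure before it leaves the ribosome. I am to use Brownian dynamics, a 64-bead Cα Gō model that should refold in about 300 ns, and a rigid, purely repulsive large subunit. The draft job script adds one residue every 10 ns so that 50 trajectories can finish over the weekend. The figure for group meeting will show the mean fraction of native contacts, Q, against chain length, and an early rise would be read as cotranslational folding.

Each point on that figure comes from inserting a residue, letting the chain move for one interval and counting its native contacts. Q therefore depends on the interval as well as the length. It is tempting to think that hurrying can only leave less time to fold, but in the tunnel, overly fast growth pushes Q up. At 10 ns I should expect excess contacts, even if the protein folds only after release. Residues may arrive faster than the chain diffuses outward, or insertion may compress it. Slowing down works in either case.

First I will scale the contact energy and dihedral barriers together to match the experimental folding free energy. I won't raise them to hurry folding. With both a third higher, I should expect roughly a third of chains to lodge partly folded in the tunnel, most of them temporarily.

Then comes the change that matters most, which is setting the interval to 100 ns per residue. That makes about 6.4 µs of synthesis per trajectory. This interval is sound for exactly this model, and 1,000 ns would change essentially nothing. I will run the 50 trajectories, average Q at each length and follow the chains after release.

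Should Q stay low, someone will ask whether the chains simply lacked time to fold. I can answer by generating partly folded chains in the tunnel with the overstabilized parameters and then restoring the calibrated ones. Rapid melting would show that those structures are unstable there even when given the chance to form.

For a later change of protein or friction, I would start from the real time per residue multiplied by the ratio of simulated to experimental refolding time. I would check that, or any faster schedule, against about five runs at a tenfold longer interval, slowing until the Q profiles agree within sampling uncertainty.

The present job needs no such trial. I am changing the script to 100 ns and booking the extra time.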